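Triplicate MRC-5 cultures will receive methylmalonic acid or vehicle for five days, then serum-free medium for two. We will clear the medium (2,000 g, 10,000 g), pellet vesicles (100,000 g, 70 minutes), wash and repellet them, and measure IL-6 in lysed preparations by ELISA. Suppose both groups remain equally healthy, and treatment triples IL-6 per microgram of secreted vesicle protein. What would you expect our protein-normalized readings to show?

Ultracentrifugation can collect cell fragments along with vesicles, but these would have to supply a substantial share of the pellet's protein or IL-6 to distort the comparison. That is unlikely here. Both groups are equally healthy, the 2,000 g and 10,000 g spins remove cells and most large debris, and washing reduces soluble carryover. Serum-free collection also limits contaminating protein. Lysis makes the enclosed IL-6 accessible to the ELISA, and normalizing to protein accounts for differences in vesicle yield.

The treated preparations should therefore read about three times the vehicle value in picograms of IL-6 per microgram of vesicle protein, with ordinary scatter among the triplicates.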